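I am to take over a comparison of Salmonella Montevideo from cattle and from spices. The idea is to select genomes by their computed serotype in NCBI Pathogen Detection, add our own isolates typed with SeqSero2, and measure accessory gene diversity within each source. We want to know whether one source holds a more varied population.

Even a few genomes of another serovar could inflate diversity, so membership comes first. With Muenchen, local SeqSero2 typing of assemblies contradicts NCBI's stored SeqSero2 call about once in twenty, mostly in favour of Valdosta. Montevideo may or may not behave similarly, and retyping is how I'll find out.

I'll run our installation on each public genome's reads and assembly. Double matches stay in. Likely mixtures, with several bettercallsal names and SISTR quality warnings, come out, and conflicting runs get their antigen genes inspected. If a clean group consistently takes another name, I'll build a tree of the distinguishing antigen genes and cluster core genome MLST profiles and the pangenome, adding references for both candidates. Excluding it when everything agrees is only a working rule, so I'll keep a record.

Why can stored and local calls differ at all? I don't know. Version, settings and input type are all possibilities, and none is confirmed.

I'll retype now, and if every call matches, I'll use the selection unchanged.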